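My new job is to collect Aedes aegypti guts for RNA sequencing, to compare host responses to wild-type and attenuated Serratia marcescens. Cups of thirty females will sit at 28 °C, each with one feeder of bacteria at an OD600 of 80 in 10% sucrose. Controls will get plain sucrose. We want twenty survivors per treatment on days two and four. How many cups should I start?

The number depends on attrition, and I see that attrition will be set under a regimen where the inoculum is also the entire diet. Whenever dosing disrupts ordinary intake, some apparent treatment stress may really be privation. It reminds me of worm plates containing high doses of ethanol-dissolved auxin, meant to remove a tagged protein. The food bacteria grow poorly, for reasons unknown, and hunger can be misread as the protein's absence.

My exposed females would have no clean water, while controls would. Extra cups would replace the dead, but I might then sequence thirsty survivors and call it an infection response.

Survival on that feeder alone reflects water restriction too, and I cannot apply one allowance to both strains. Water may buy about three days with wild type and twelve with the mutant, though those figures are tentative and unexplained. So I will first pilot every treatment with a separate sterile water feeder, changed daily, beside matched cups without it. I will plate six guts per group at 24 to 48 hours, looking for at least four positives in exposed groups and none in controls. For each harvest, I will then divide twenty by the fraction surviving with water, round up to whole cups, and give those cups water throughout.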